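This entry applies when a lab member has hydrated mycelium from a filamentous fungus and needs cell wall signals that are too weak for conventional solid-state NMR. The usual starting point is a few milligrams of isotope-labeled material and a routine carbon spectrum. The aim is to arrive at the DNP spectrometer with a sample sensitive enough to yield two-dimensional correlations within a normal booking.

1. Dissolve AMUPol to 10 mM in d8-glycerol/D2O/H2O (60:30:10 by volume) just before use, so that the radical is fully active.
2. Combine 50 µL with about 5 mg of washed, moist mycelium. Washing helps remove substances that could reduce the radical.
3. **Grind the mycelium in this liquid for 10–15 minutes.** This step matters most. Mixing alone can yield no enhancement at any duration, apparently because the radical stays outside the wall. Never substitute soaking or brief kneading, since averaging could take hundreds of times longer.
4. Load about 3 mg of hydrated material into a 3.2 mm sapphire rotor. Cool to about 100 K for efficient polarization transfer.
5. Take the microwave on/off ratio from matched carbon cross-polarization spectra at 99–105 ppm. These peaks report on the wall, whereas glycerol peaks do not.
6. Measure their buildup time before scheduling anything. A time of 3–5 seconds with a ratio near 30 indicates good distribution. These values are provisional, so check each new species.
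7. Regrind if the wall lags behind the solvent, because penetration is the likely fault. If both are unenhanced, inspect the radical and microwaves.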